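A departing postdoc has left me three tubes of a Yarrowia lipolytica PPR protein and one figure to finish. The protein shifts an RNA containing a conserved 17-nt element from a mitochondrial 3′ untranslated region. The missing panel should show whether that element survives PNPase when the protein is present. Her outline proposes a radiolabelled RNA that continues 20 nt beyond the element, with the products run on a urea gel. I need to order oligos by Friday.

Where the oligo ends matters most. Nothing yet shows that this protein can halt a moving PNPase, and 20 spare nucleotides could let the enzyme get going and chew through the element. I would then mistake a bound site for an unbound one.

So Friday's main order is the complete element with at most one nucleotide after it and a free 3′ hydroxyl. I will bind trace RNA to about 1 µg protein in 15 µL on ice for 20 minutes, then give it 0.2 µg PNPase for 30 minutes at 25°C with 2 mM each of magnesium and phosphate. The panel will show the starting band's survival against a protein-only lane, since there should be no trimmed band. It also needs a dose series, a BSA lane and a matched nonbinding RNA. Failure would call for a gel shift on this oligo.

Some proteins do stop PNPase on tailed RNA, and the evidence is sparse and inconsistent between labs, so I will test her version too. That longer RNA can also go into a separate Dis3 digest if we want the boundary.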